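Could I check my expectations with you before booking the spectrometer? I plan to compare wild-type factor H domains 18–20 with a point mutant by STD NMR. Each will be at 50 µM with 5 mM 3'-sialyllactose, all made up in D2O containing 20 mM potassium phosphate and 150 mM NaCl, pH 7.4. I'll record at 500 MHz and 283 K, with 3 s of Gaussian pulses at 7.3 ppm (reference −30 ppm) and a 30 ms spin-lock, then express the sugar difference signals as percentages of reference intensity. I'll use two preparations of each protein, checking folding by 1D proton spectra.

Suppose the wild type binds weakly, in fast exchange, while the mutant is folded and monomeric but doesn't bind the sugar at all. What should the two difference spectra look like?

A sugar signal can appear in the difference spectrum either by transfer from saturated protein or because your pulses hit the sugar directly, so let me check the second route. 3'-Sialyllactose has no aromatic protons, and its acetamido NH will have exchanged in D2O. Its most downfield remaining signal is the glucose α-anomeric proton near 5.2 ppm, roughly 1,000 Hz from your irradiation and well outside the bandwidth of ordinary selective Gaussian pulses. Direct saturation should be negligible.

The protein's aromatic protons will be saturated, and at roughly 21 kDa in cold D2O it tumbles slowly enough for spin diffusion to spread that saturation. With a 100-fold ligand excess and fast exchange, many sugar molecules will visit the wild-type site during the 3 s and carry saturation back into solution. The mutant will be saturated too, but transfer needs a bound sugar, and passing collisions are too brief. In both samples, the spin-lock will suppress most of the broad protein background.

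So the wild type should give clear, sharp difference signals at the free sugar's shifts, with the largest percentages for protons closest to the protein. I'd expect these mainly on the sialic acid, with its N-acetyl methyl near 2.0 ppm prominent, and weaker effects towards the glucose. The mutant should give an essentially flat difference spectrum, with sugar STD values at zero within noise and small subtraction residuals.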